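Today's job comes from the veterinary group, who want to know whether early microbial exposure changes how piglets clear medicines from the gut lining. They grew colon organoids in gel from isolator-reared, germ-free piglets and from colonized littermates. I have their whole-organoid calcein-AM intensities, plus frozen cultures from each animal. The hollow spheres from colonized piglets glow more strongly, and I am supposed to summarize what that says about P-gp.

My first impulse is to write that they pump less, but the glow depends on ester cleavage as well as export. Microbes can drive gut carboxylesterases up steeply while increasing P-gp, so these could even be the better pumpers. And if the apical surfaces face inward, the exported material never leaves the sphere. For now I can only report a brightness difference that does not separate hydrolysis from efflux.

The support for the esterase explanation is thin and comes from mice. I will thaw the pig cultures, check esterase and P-gp expression, and measure initial calcein-AM cleavage per unit of lysate protein. That can reveal confounding, but I cannot just divide it out, because brightness is not proportional to hydrolysis rate.

For the real answer, I need intact monolayers on inserts, with P-gp confirmed at the apical surface. I will run digoxin both ways, with and without tariquidar, since it requires no cleavage. Each permeability is the linear transport rate divided by area and starting donor concentration. Then I will calculate the secretory-to-absorptive ratio for each piglet and compare its inhibitor-sensitive part between groups.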